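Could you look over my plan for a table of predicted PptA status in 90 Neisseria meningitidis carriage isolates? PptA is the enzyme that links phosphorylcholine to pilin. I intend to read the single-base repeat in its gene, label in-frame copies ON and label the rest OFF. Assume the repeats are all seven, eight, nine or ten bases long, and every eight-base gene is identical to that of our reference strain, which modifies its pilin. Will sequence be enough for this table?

Yes, your plan is sound for these isolates.

Scoring by frame goes wrong when a collection includes an in-frame length that lacks activity. In meningococcal PptA, that happens at eleven bases, where the frame is intact but no detectable phosphorylcholine is added. Counting such isolates as ON inflates the active fraction.

Your only in-frame length is eight, and every copy of that gene is identical to one with demonstrated activity. Your remaining lengths all shift the frame. For this collection, having an intact frame and having a proven active allele therefore pick out exactly the same isolates, and blots are unnecessary.

1. Enter the repeat length for each isolate.
2. Label the eight-base isolates ON.
3. Label the seven-, nine- and ten-base isolates OFF.
4. Divide the number of ON isolates by 90 to obtain the predicted active fraction.

In the legend, state that status was predicted from sequence and that all ON alleles match the active reference. Then report the fraction as a single figure and finish the table.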